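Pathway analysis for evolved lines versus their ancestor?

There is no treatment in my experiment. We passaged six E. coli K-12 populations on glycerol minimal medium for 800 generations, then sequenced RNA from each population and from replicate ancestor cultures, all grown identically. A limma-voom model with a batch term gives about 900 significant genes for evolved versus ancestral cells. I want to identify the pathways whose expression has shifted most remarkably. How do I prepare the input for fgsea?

Best answer: Account for each gene's usual range first. Genes differ in transcriptional plasticity (TP), their variability across conditions, and this can shape a comparison of genotypes just as it shapes a treatment response. Sorting on log2 fold change (LFC) promotes easily moved pathways, while a remarkable shift in steady core metabolism sits unnoticed in the middle.

Your own cultures cover too few conditions to reveal that range, so download counts for several hundred widely varied E. coli samples. Then work through the following.

1. Filter out genes below 150 bp, normalize with trimmed mean of M-values, and compute reads per kilobase per million (RPKM).
2. Drop genes with no expression in over 1% of samples, genes in the lowest 1% for Shannon diversity, and samples lacking expression for over 5% of genes.
3. Get per-gene means and standard deviations (SD) of log2(RPKM + 1). Smooth SD against mean using LOESS (span 0.7, degree 1), and set TP = residual + average fitted SD.
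4. Join TP to your genes with adjusted P < 0.05. Check that its Spearman correlation with |LFC| is positive. If it is not, or too few genes remain to fit, keep your ordinary ranking.
5. Model log10|LFC| against log10(TP) using LOESS (span 0.5, degree 1), once for increases and once for decreases. This does the real work, because each residual e tells you how far a gene moved compared with similarly plastic genes.
6. Give fgsea sign(LFC) × (10^e + 10^m) in descending order, with m being the mean fitted value for that direction.
7. Rerun on plain LFC for the identical genes, and note which pathways are gained, lost, or consistent at adjusted P < 0.1.

Afterward, absolute scores should show almost no correlation with TP. Retune the span if they still do. Look also for more uniform regulons, low TP among gained pathways, and high TP among lost ones. The latter may have changed, though only as much as their plasticity predicts.

Support at the pathway level is still narrow, and nobody should assume this beats ranking by a test statistic. Include that ranking too, and test new hits another way, such as by measuring metabolites.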